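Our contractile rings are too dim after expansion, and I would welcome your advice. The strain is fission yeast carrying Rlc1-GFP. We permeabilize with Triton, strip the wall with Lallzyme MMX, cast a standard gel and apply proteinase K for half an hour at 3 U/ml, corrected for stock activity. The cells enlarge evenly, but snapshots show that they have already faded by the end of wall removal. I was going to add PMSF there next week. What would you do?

I would change the detergent step and leave the PMSF on the shelf. Lallzyme does contain a protease, but that activity is probably one reason your cells enlarge so evenly on so little proteinase K. Blocking it risks trading dim rings for distorted ones.

First, take the fixed, washed cells into wall digestion without any Triton. Permeabilization followed by Lallzyme can cost around a third of the fluorescence, whereas Lallzyme alone costs little. The Triton in the later proteinase K buffer can stay.

Second, add freshly prepared glutathione to the gel solution at 0.05%. It intercepts radicals and should give a modest further gain. Resist adding more, as the gel weakens and will not set at 0.4%.

Third, retitrate proteinase K around your current dose, because the wall step has changed. Use the smallest amount that still gives fivefold wider cells and nuclei.

Even a good preparation loses about half its signal. The warning about PMSF rests on limited observations, so if you want to verify it, treat a spare aliquot and compare its dimensions.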